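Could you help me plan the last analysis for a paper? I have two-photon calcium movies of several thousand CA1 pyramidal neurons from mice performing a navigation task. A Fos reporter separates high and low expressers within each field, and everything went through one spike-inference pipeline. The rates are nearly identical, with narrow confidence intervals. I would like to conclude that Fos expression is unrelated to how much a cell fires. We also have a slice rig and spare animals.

That conclusion could erase a real firing difference. Fos-induced CA1 pyramidal cells in slices produce smaller calcium transients than non-induced cells for the same spikes, so your pipeline probably undercounts them. Your result points toward higher firing, or altered patterning, in the high expressers. Thousands of cells and shared fields cannot remove a systematic bias, and checking kinetics or intrinsic electrophysiology will not expose it, because those are similar.

The evidence is limited to slices from young mice of one reporter line, with no transferable correction, so put your effort into calibration.

1. Image neighbouring induced and non-induced cells during current-clamp recording, keeping the indicator and expression method used for your movies.
2. Evoke known numbers of spikes, including bursts. At each count, compare peak ΔF/F, integrated ΔF/F and decay.
3. Compute g as the Fos-high integrated signal per spike divided by the Fos-low value.
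4. If responses are approximately linear, take the high-to-low ratio of integrated ΔF/F per second in your movies and divide it by g. This estimates the firing ratio. Carry the uncertainty across animals through both quantities, and give a range if g changes with spike count.
5. Add noise to the calibration traces until they match your movies, run your pipeline, and compare the fraction of spikes recovered per group. Small transients can fall below threshold and deepen the undercount.
6. Report transient rate, amplitude, duration and integral separately. During navigation, extra Fos-high signal can appear mainly as longer transients, which event counts overlook.

If you submit before calibrating, say that inferred rates were similar but that true Fos-high rates may be higher, given the smaller spike-evoked transients seen ex vivo. Distinguishing more spikes from a different pattern during behaviour will take electrophysiology in the behaving animal.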